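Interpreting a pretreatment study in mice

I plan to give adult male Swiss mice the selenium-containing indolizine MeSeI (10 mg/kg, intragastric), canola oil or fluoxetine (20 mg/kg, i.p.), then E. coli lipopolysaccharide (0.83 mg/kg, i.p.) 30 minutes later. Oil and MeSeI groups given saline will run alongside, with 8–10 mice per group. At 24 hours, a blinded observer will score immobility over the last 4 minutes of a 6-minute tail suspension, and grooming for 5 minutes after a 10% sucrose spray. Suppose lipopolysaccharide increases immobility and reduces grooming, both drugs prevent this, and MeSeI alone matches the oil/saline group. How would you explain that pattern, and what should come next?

Lipopolysaccharide activates Toll-like receptor 4, releasing cytokines such as TNF-α, IL-1β and IL-6 that signal to the brain. Acute sickness peaks within the first several hours and has largely subsided by 24 hours, while neuroinflammation, oxidative stress and altered tryptophan metabolism can persist. At that stage, increased immobility is read as passive coping, and reduced grooming as diminished self-care and motivation.

Your pattern would therefore mean that MeSeI prevents lipopolysaccharide-induced depression-like behaviour. Two different tests agree, and fluoxetine shows that the model responds to a known antidepressant. One might suspect simple stimulation, since a more active mouse would also be less immobile. But a stimulant effect lasting 24 hours should appear in the MeSeI/saline group too, and that group matches the controls. The better explanation is that MeSeI counters something lipopolysaccharide sets in motion. Support this with a two-way analysis of pretreatment and challenge in the four oil and MeSeI groups, testing the interaction and comparing fluoxetine separately.

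Because the compound is given first, the result concerns prevention. It could damp the initial peripheral inflammation, so that the mice become less ill, or act on the later response in the brain. Antioxidant and anti-inflammatory actions are plausible for an organoselenium compound, but matching fluoxetine's behavioural effect does not establish a shared mechanism.

Next, measure plasma cytokines at about 2–6 hours, and record weight loss and open-field activity at 24 hours to gauge residual sickness. In the hippocampus and prefrontal cortex, measure cytokines, NF-κB activation and lipid peroxidation. A reduced early plasma response would suggest that MeSeI blunts the initial insult, whereas an intact response with less brain inflammation would favour an action further downstream. Then test several doses, include females, and give MeSeI after the cytokine peak to learn whether it can also reverse changes already under way.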